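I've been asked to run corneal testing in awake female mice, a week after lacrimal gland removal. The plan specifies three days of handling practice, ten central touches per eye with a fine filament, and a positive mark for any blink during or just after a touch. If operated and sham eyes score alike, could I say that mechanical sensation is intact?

That mark lumps together responses to a stimulus arriving and leaving. A summary can sit still while one of its ingredients changes sharply. In mixed T cell cultures, a very sensitive minority hardly shifts the dose that gives half the maximal response.

Here, extra blinks at withdrawal could replace missing blinks under pressure, and I'd overlook a deficit. In rats one week after excision, release blinking can even turn a reduced pressure response into apparent hypersensitivity. For mice that's only a suspicion, but equal totals wouldn't dismiss it.

I'll film tip and lids, hold for a trial duration of one second, and score closures beginning during contact separately from new ones within about half a second of release. Comparing pressure scores should show whether the response is really preserved.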